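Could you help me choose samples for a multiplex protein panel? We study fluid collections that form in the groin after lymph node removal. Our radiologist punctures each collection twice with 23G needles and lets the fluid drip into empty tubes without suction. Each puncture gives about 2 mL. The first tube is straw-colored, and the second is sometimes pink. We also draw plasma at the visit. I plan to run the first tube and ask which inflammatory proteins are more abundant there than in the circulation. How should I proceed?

Run the first tube, as you intended. The choice needs more thought when a solid node is sampled by capillary action. There, a few microliters stay inside the needle and must be washed out with roughly a hundred times their volume of buffer. Recovery becomes limiting, and limited evidence favors the first wash of a second pass, even a bloody one. Your first puncture gives 2 mL of free fluid with no buffer added. You have no recovery problem to solve, so there is no reason to accept extra blood.

1. Use the same tube type for every patient, ideally with the same anticoagulant as the plasma, since this fluid can clot. Put the tube on ice and record its volume, color, and collection time.
2. Spin promptly at 400 g for five minutes to remove cells. Transfer the supernatant without disturbing the pellet, and clarify it further if the assay instructions require it.
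3. Freeze single-use aliquots at −80°C. Store the second tube separately as a reserve.
4. Prepare the plasma by your standard procedure, keeping the delay before freezing similar across patients.
5. Test a few samples at several dilutions to confirm that this fluid reads within the panel's working range.
6. Put each patient's fluid and plasma on the same plate, randomize patients across plates, and include the kit controls. Ordinary plasma is the appropriate comparator, because there is no needle wash to imitate.
7. Apply one detection rule throughout and account for any assay dilution. Compare fluid with plasma within patients on a log scale, correcting for multiple testing.

Report proteins that are higher in the fluid as enriched there. That alone does not establish local secretion, since they could also have arrived in lymph or escaped from injured cells.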